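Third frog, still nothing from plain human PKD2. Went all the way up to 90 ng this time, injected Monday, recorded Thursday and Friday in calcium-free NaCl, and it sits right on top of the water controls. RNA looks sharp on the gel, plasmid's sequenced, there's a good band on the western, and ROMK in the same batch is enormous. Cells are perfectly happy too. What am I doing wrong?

You're probably recording too early. Even at 90 ng, wild-type PKD2 can be silent through day five and measurable by day seven, possibly because it accumulates slowly at the surface. Much of it stays in the endoplasmic reticulum, and your western only shows that it is made. Keep the oocytes at 18 °C and record the following Monday with same-age water controls. The timing is not firmly established, so treat day seven as a starting point.

Use 100 mM NaCl with 2 mM HEPES at pH 7.5, leaving out magnesium as well as calcium, since both block inward current. Apply short steps from −100 to +100 mV, then add 2 mM calcium to look for block and replace sodium with NMDG to confirm cation permeation.

Removing divalents also opens endogenous conductances, including connexin 38 hemichannels, and calcium blocks those too. Keep exposures brief and identically timed, and judge everything against the water controls. An antisense oligonucleotide against connexin 38 helps if the background is large. Old oocytes can also leak, so check that co-injecting dominant-negative D643K at 1:1 suppresses the current.

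If day seven is blank, make the gain-of-function mutant F604P. Inject about 30 ng and record on day five. If that is silent too, try the gate mutant L677A/N681A, which generally gives larger currents and conducts calcium better. If both fail, do surface biotinylation with an intracellular protein as a control. No surface band points to trafficking, which may improve if you remove the C-terminal retention region, while a clear band sends you back to gating and recording conditions. Adding PKD1 with an Ig kappa signal peptide can help wild-type surface delivery, but it makes a different channel.

If your aim is to test disease variants, compare both current and surface expression, preferably on the wild-type background. F604P can hide gating effects and can respond to PKD1 in the opposite direction from wild type. If you need native behaviour, or wild type stays silent, the best route is patching primary cilia, with PKD2 knockout cells as the control, and I would approach a lab that already does it.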